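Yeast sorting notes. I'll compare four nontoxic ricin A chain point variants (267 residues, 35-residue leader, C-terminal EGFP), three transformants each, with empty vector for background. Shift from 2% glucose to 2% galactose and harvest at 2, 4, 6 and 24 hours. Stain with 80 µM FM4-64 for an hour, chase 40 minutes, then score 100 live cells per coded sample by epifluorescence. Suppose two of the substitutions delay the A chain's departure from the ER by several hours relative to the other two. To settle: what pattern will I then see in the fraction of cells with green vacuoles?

Let's put the clocks side by side. Coming out of glucose, we need roughly one to a few hours for appreciable galactose induction, then tens of minutes for EGFP maturation and a similar time for transport once the protein leaves the ER. Staining and chase add 100 minutes during which live cells keep trafficking, so we actually look at about 3.7, 5.7, 7.7 and 25.7 hours. Could the slow variants catch up in that time? It could hide a short delay, but all four get the same extension, and a lag of several hours should still span at least one early observation.

Next we have the tag, about 27 kDa on a roughly 30 kDa protein. It could affect folding or sorting, which limits what we can say about untagged A chain. To erase our comparison, though, it would have to override the substitutions or hold all four fusions in the ER. It is identical throughout, and we have no particular reason to expect either outcome.

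Will we see the protein when it arrives? EGFP has a pKa near 6, and the yeast vacuole sits at roughly pH 5.5 to 6.2, so we might lose around half to three quarters of the brightness. However, its core resists vacuolar proteases and accumulates during continued expression. Dimming should postpone detection somewhat for all four without changing their order.

So we expect few green vacuoles in the earliest sample, followed by a rise that comes sooner for the two faster variants. The delayed pair should show mainly perinuclear and cortical ER fluorescence and a lower fraction of green vacuoles, most clearly at the 4 and 6 hour harvests. By 24 hours, the fractions should be high and much closer together, because a yes-or-no score saturates once enough EGFP has arrived. Empty vector should stay at background.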